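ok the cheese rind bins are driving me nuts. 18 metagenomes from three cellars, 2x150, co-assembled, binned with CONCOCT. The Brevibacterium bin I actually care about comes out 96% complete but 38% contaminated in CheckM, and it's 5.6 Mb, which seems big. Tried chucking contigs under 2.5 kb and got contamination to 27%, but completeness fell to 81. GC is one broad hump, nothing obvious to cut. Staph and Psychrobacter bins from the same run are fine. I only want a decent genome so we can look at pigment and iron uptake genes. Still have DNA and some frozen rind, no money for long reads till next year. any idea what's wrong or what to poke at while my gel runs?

Your bin most likely holds two related Brevibacterium species or strains. Cheese ones run roughly 3.5 to 4.5 Mb and often share a rind, with GC too similar to separate. The length cutoff cost you completeness because close relatives fragment each other's assemblies, so go back to the unfiltered bin.

While the gel runs, check CheckM's strain heterogeneity and plot a heatmap of the bin's contig coverage across all 18 samples.

- If contigs form groups that peak in different samples or cellars, with low to moderate heterogeneity, you probably have merged species. Split them by coverage in anvi-refine, or rebin with MetaBAT2 and SemiBin2 and combine with DAS Tool.
- If heterogeneity is high (above about 50%) and many contigs stay abundant while others come and go, you probably have strains sharing a core. Rebinning won't undo that, so reassemble as below.
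- If the duplicated markers BLAST to Brachybacterium or Corynebacterium, another high-GC rind organism has crept in. Remove its contigs by taxonomy and coverage, then check with GUNC.

Either way, my next run would be metaSPAdes on the two or three samples where one Brevibacterium dominates, each assembled alone. Look for at least 20 to 30x and few intermediate-frequency SNPs in single-copy genes. Bin using coverage from all 18, and aim for around 4 Mb, over 90% complete and under 5% contaminated.

If every sample is mixed, plate some frozen rind on BHI or TSA with 3% salt and natamycin at 25 °C for about a week. Brevibacterium usually survives freezing. Give the plates some light, which brings out pigment in some strains, then restreak orange and cream colonies and confirm by 16S. Short reads from an isolate are cheap and plenty for this.

Run antiSMASH and FeGenie on the whole assembly too. Iron uptake genes in cheese actinobacteria can sit on shared mobile islands that bin badly, so a cleaned bin may lose exactly what you want.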